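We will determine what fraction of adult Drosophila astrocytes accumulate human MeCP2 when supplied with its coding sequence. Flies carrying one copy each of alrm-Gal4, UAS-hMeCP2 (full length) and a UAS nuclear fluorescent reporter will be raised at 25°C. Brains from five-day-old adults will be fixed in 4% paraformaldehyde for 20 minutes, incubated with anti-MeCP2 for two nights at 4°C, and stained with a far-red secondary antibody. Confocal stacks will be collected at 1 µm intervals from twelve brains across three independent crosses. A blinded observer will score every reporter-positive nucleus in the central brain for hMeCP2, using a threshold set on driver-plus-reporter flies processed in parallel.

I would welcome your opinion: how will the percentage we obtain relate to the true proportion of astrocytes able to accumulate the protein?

Let's walk through what each ingredient does to these nuclei, starting with Gal4. It has two UAS constructs to serve, so could some astrocytes have too little to make detectable hMeCP2? For that to distort our count, many cells would have to sit in a narrow range where the reporter is visible but hMeCP2 is not. Alrm-Gal4 is a robust astrocyte driver, two UAS targets are a routine load, and 25°C supports good activity. Every cell we score also demonstrates working Gal4 through its reporter, and antibody staining is sensitive. We might lose a few dim cells, but a large negative population is unlikely to arise this way.

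Next come the fixative and antibodies. Paraformaldehyde can mask epitopes and hinder penetration, but 20 minutes is mild, and two nights in primary is ample for a fly brain with the usual detergent permeabilisation. Serious access problems would produce negatives concentrated deep in the tissue, which our stacks would show. The far-red secondary keeps us clear of the reporter and most autofluorescence, while the parallel controls capture nonspecific staining. Steps of 1 µm sample each nucleus several times.

Then there is hMeCP2 itself, which binds chromatin and could harm cells or silence the reporter, removing positives from our count. That would require substantial loss by day five, and we have no particular reason to expect it. Comparing reporter-positive counts with the control brains already collected would expose it.

We should therefore expect the percentage to be a good estimate of the proportion of alrm-labelled central brain astrocytes that accumulate detectable hMeCP2 at this age, with perhaps a slight undercount near threshold. We can proceed as planned. If brightly reporter-positive nuclei lack hMeCP2 beside stained neighbours at the same depth, we should read that as a real difference in accumulation between cells, although the assay won't identify its mechanism.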